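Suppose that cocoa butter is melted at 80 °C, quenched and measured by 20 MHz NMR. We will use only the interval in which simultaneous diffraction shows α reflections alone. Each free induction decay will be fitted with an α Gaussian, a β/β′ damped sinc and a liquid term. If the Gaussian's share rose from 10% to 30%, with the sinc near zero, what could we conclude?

Surviving seed crystals are the usual concern, but melting at 80 °C removes them.

The analysis allots one prescribed shape to each phase, and in such fits a poorly described component can swell its neighbour. In butter containing β/β′ crystals, this procedure can report abundant α where there is none, probably because the Gaussian picks up signal that the sinc cannot match.

That transfer needs β/β′ crystals to supply the signal. In the chosen interval, diffraction excludes any appreciable amount of them, so they cannot account for a rise of twenty points. The growing, rapidly decaying component belongs to the one crystal form present. We can keep the three-term fit, plot the Gaussian amplitude against time, and conclude that α is crystallising from the melt, roughly tripling over the interval.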